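Sixteen clusters of simulated probe molecules mark a promising drug pocket in the program FTMap. That figure comes from soluble proteins. Many real regulatory pockets in membrane receptors score lower, probably in part because other sites draw the probes away.

Water laboratories confirm Legionella pneumophila by its need for cysteine and its reaction with antibody-coated beads. For unknown reasons, some true isolates fail both tests, and contamination is undercounted. In both fields, a rule fitted to typical positives excludes the less typical ones.

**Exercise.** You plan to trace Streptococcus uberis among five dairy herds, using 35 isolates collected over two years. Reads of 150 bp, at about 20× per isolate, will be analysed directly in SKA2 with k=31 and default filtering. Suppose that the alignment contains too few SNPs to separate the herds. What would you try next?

**Solution.** The alignment holds only what an inflexible filter has admitted, so a scarcity of differences may reflect rejection of the weaker ones. SKA2 demands five sightings of each k-mer, which suits deep sequencing as FTMap's cutoff suits soluble proteins. Real k-mers seen three or four times are dismissed like atypical Legionella. At 20×, this can remove most SNPs and falsely suggest recent spread between herds.

Those two fields turn to rankings or other tests, but here the data can supply a better cutoff. Run `ska cov`, including the least-covered isolates, and inspect the fitted histogram. Repeat `ska build` from the reads with the resulting `--min-count`. A value near 3 should bring recall to about 90%. Use `ska nk` to check that split k-mer totals are close to genome size, and then recompute the distances.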